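Sluggish neutrophils might suggest that a cow has weak immune defences. If her blood spent the working day in a refrigerator, that diagnosis is unsafe. These white cells start to self-destruct within hours of collection, even in the cold.

A low platelet count can mislead similarly. In citrate tubes turning on a mixer, platelets gather into clumps, and after three hours the count may be down by nearly a third. Each time, the source is blamed for a defect acquired while the sample waited.

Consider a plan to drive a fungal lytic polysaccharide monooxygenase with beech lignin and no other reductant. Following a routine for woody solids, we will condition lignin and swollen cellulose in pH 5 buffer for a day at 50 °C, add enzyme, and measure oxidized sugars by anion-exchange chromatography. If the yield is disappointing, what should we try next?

This routine also separates preparation from use, with nothing to arrest change in between. Components left in contact may react or rearrange, so their later performance need not reflect their original quality. The conditioned slurry stands where the blood tube stood, and the beech lignin risks being blamed as the cow was.

With wheat-straw lignin, such conditioning can depress the yield although nothing is taken out, despite the apparent role of soluble phenolics as electron carriers. Soaked, washed lignin may barely work at all. The explanation is unresolved and reports conflict, so for beech this is only a suspicion. Nor can we assume clumping and simply turn off the shaker.

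The next trial should therefore omit conditioning. Mix previously dry lignin at 10 mg/mL with buffer, 2% cellulose and enzyme in one session. Run conditioned mixtures beside it, all replicated and given 24 hours with enzyme. Divide the conditioned mixtures' blank-corrected oxidized peak area by the fresh value, and retain conditioning only if the ratio is near or above one.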